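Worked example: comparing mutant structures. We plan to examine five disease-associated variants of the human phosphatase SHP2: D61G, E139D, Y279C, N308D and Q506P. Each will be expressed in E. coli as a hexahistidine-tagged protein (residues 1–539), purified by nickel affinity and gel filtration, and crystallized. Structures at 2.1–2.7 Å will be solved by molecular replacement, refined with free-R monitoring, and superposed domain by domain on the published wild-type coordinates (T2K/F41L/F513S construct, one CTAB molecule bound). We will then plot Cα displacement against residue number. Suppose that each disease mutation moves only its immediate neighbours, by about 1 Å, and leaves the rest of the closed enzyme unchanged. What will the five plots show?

A displacement plot records every difference between two models, whatever its cause. Superposing domain by domain removes rigid-body shifts but preserves local changes in either structure.

Here the reference is not truly wild type. T2K lies at the terminus and probably matters little, but F41L alters packing in the N-SH2 domain, F513S removes a bulky side chain from the catalytic domain, and CTAB must be accommodated. Such changes can readily move nearby backbone by roughly 0.5–1 Å, comparable to our signal, and none of our five proteins shares them.

Each plot should therefore show its own peaks of about 1 Å at the mutation and its spatial neighbours, probably accompanied by peaks recurring in all five near residues 41 and 513 and the detergent site, above roughly 0.3 Å of coordinate noise. These shared peaks could be mistaken for a common disease mechanism, and Q506P is especially hard to interpret because it lies close to 513. We should compare the mutants with one another and solve the true wild-type 1–539 construct under matching, detergent-free conditions.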